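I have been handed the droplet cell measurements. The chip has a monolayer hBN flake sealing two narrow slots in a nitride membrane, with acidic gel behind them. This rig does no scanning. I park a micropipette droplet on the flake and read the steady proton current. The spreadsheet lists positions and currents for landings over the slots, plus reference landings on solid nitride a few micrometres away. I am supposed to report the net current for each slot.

My first instinct is to average the references and subtract. But solid nitride only blocks the way straight down. If a droplet covers a wrinkle that runs to either slot, protons could cross the hBN and reach the gel through the cavity underneath, probably in trapped water. That reference would contain real signal, and I would subtract too much. With isolated landings, I would never see a telltale line.

So I need atomic force microscopy height and adhesion images of the assembled chip, covering both slots. I will mark ridges a few nanometres high, follow them to their ends, and draw on each droplet footprint. Only landings on flat supported crystal, clear of ridges and slot edges, go into the mean that I subtract.

High references on connected ridges get reported separately as likely transport. High ones with no connection get checked for leaks or damage.

There is little evidence on how far such channels conduct, so I cannot just pick a safe distance. I can test a suspect ridge by landing on it and then beside it.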